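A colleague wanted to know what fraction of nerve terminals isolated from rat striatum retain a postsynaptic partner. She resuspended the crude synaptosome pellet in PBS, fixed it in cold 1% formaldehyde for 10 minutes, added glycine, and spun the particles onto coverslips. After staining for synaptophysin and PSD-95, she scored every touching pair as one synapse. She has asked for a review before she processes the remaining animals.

The fixative needs to change. Formaldehyde clumps suspended synaptosomes even with this brief, cold, quenched treatment, probably because its reversible reactions cannot be fully stopped. Some scored synapses may therefore be unrelated particles, and rejecting large clumps leaves those pairs in.

She should fix fresh material in amine-free PBS with 2–2.5 mM ethylene glycol bis(succinimidyl succinate), or EGS, for 10 minutes, using a fresh stock in dry DMSO. Quenching with 50 mM glycine, pH 7.0, for 30 minutes at 4°C permanently inactivates the excess. The negatively charged particles will attach to polylysine-coated glass in an hour, without spinning or crosslinking to the surface.

Unfixed synaptosomes aggregate too, so she should minimize pelleting and waiting. Before reporting a paired fraction, she should mix separately dyed aliquots, process them, and look for two-color particles, which suggest aggregates. A loading series will expose chance neighbors.

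The evidence for EGS is qualitative and comes from mouse cortex, so she should also confirm that fixed and unfixed rat particles have matching sizes at equal plating density.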